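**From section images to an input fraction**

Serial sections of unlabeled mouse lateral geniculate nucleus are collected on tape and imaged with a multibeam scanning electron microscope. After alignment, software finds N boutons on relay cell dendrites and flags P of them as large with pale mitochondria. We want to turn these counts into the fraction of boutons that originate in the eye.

Flagging depends only on appearance. Retinal axons produce large, pale boutons, but interneuron dendrites can too. Thus P = T + F, where T counts flagged retinal terminals and F counts flagged interneuron (F2) terminals. P/N exceeds T/N by F/N.

Appearance cannot determine F, but connectivity can. Subtract each bouton that both receives and makes synapses, or that arises from a dendrite with presynaptic sites. Screen small pale boutons and ambiguous ones too, since flagging missed them. Until then, P is only putatively retinal.

Reports conflict on whether F is appreciable, so measure it in your sections.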